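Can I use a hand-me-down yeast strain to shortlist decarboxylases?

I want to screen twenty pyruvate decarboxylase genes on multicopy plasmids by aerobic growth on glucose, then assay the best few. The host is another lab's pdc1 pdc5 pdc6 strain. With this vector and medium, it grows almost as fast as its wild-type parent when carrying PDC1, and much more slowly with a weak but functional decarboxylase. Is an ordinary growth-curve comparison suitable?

Yes. Growth rankings break down when a deletion host holds every rescued strain to the same low rate. In that situation the native gene falls well short of wild type, and a poor enzyme looks just as good as the positive control.

Your description rules that out. PDC1 brings the host close to its parent, and the weak enzyme lags behind, under the conditions you will actually use. The strain already displays the differences you are screening for. Its origin in another lab is no reason to rebuild it.

Take several independent transformants per gene, preculture them alike and inoculate at the same density. Include empty vector, PDC1 and the weak enzyme in each run, and keep aeration consistent. Fit the natural logarithm of optical density against time over the exponential phase, then rank the mean slopes, treating differences within replicate scatter as ties.

Growth is only a rough guide to activity in any host, so your follow-up is the right one. Screen all twenty in this strain, then pick among the leaders by enzyme activity and product formation.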